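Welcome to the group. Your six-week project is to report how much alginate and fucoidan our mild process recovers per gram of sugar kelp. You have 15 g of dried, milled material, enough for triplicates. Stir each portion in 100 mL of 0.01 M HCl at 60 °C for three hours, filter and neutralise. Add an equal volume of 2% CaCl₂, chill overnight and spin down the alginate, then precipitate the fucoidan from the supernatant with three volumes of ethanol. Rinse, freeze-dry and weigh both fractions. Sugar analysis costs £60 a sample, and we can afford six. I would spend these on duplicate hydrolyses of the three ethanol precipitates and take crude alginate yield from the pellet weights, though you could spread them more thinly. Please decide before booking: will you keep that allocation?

The allocation assumes that the calcium pellet is alginate, so the first issue is whether alginate reaches it. In kelp, alginate is largely held as insoluble calcium and mixed salts, and acid converts these to alginic acid, which is also insoluble. Efficient extraction normally needs alkali or a chelator. Here, neutralisation comes after filtration, so much of the alginate may stay on the filter. Each 5 g portion meets only 1 mmol of acid, and the tissue may buffer that enough to release some, but a substantial yield cannot be assumed.

Adding calcium should precipitate long alginate chains in the filtrate, and these conditions are too mild for extensive hydrolysis to be a serious concern. However, calcium can also bring down phosphate or carbonate, while the pellet can trap protein, fucoidan and chloride liquor. These would matter little in a large alginate pellet but could dominate a small one. Rinsing will not remove insoluble salts, and three consistent weights would not establish identity.

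The supernatant then carries fucoidan, laminarin, mannitol and excess calcium into 75% ethanol. Mannitol and calcium chloride should mostly stay dissolved, but laminarin and calcium sulfate can precipitate with the fucoidan. All three ethanol precipitates therefore still need analysis. Duplicate hydrolyses, though, would only measure analytical scatter, which the independent extractions already include, while leaving half the requested result unverified.

The allocation should change to one analysis of each of the three calcium pellets and each of the three ethanol precipitates, for the same £360. Before booking, confirm that the method hydrolyses alginate adequately and measures mannuronic and guluronic acids as well as fucose and glucose. Alginate recovery should then be reported from uronic acid content, and fucoidan as a fucose-based estimate, alongside the crude weights. Confidence in this choice is high, although pellet purity remains unknown.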